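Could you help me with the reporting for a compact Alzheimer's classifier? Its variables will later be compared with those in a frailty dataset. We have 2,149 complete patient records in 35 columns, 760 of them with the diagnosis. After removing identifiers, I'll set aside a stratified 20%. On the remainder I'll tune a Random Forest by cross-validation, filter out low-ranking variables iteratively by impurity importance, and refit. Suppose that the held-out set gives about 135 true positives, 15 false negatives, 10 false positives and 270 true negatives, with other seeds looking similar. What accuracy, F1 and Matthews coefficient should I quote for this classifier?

A held-out set measures the performance of the finished model, provided it played no part in tuning or variable selection, and yours played none. Filtering could discard some useful information, but any such loss is already reflected in these predictions, and the compact classifier is the one you are describing.

From the 430 test records, accuracy is 405/430, and F1 for the Alzheimer's class is 270/295. The Matthews coefficient is (135 × 270 − 10 × 15)/√(145 × 150 × 280 × 285). Quote an accuracy of 94.2%, an F1 of 0.915 and a Matthews coefficient of 0.871, alongside the confusion matrix and the list of retained variables.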